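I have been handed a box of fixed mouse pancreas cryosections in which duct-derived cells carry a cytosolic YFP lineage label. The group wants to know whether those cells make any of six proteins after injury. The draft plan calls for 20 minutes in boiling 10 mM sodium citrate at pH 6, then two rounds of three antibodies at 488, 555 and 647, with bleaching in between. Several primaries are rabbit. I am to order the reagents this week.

The plan counts 488 as empty, and I cannot assume that. Hot citrate can extinguish GFP, but YFP and DsRed can come through both the heat and lithium borohydride. Leftover YFP would fill exactly the cells we care about and pass for a cytoplasmic protein, even if no antibody bound.

This behaviour is known only qualitatively, from a few lines in larval fish retina, and experience elsewhere is mixed. My first job is therefore to photograph unstained pancreas before and after our exact treatment, at the exposure planned for staining. A treated section from a reporter-free littermate will show me the autofluorescence.

Unless YFP sinks to that level, it keeps its channel throughout and serves as my lineage marker. Six targets would then need three rounds at 555 and 647, so the order must wait for this test. If we later use a GFP line that does quench, I can reuse green and bring the reporter back with anti-GFP in the final round, since that boosted signal can be hard to remove.

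Next I need to try erasing each dye separately. For Alexa Fluor 647, 488 or CoraLite dyes, I will start with 1–2 mg/ml lithium borohydride for 30 minutes under white light, remembering that the Alexa dyes may only dim. Alexa Fluor 555 tends to resist this, so it gets 20–30 minutes in citrate at 60°C. I will image after each inactivation to catch carryover.

Faint targets go first and stubborn labels last. With several rabbit primaries, I can use anti-rabbit secondary only in round one, and must buy direct conjugates for the rest. DAPI persists, so I will align on it.

I will call a traced cell positive only when the signal is spectrally separate from YFP and disappears in sections of this same line processed without primary.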